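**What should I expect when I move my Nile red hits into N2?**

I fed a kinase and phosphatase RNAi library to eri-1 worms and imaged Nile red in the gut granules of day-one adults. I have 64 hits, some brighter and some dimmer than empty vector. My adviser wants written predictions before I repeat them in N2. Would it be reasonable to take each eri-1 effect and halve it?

**Best answer:** Effects measured in eri-1 can change sign in N2, sometimes strongly, which halving never predicts. Write down "many weaker, a few reversed," though evidence on the frequency is thin. Enhanced RNAi depletes more deeply and reaches neurons, and either could change the outcome.

Run both strains together, calculating log2(knockdown/same-strain empty vector). Repeat any clone whose two-sided confidence intervals fall on opposite sides of zero. Then dilute it with empty-vector bacteria in eri-1. If the N2 direction appears, depth is the likely cause. Otherwise, compare gut-restricted with neuronal knockdown.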